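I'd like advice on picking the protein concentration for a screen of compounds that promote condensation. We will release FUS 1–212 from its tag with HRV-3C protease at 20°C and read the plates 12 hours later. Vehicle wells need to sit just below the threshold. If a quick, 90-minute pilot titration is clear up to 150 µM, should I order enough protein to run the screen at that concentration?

Don't base the order on that pilot. This domain can stay clear for about 10 hours after cleavage and then form droplets, so your vehicle wells could turn positive by the time you read them.

Run the titration in the screening buffer with vehicle. Add 1 µM protease, seal immediately against evaporation, and confirm digestion in a spare aliquot after about 30 minutes. Image every well after 12 hours at 20°C, and record the apparent threshold with that time. Run the screen, also sealed, at the highest concentration still clear at 12 hours.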